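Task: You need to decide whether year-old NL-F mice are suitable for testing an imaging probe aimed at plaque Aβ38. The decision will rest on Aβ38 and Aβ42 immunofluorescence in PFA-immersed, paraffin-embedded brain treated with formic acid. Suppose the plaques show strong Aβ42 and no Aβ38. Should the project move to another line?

Likely cause: The blank channel may reflect fixation. In NL-F mice, plaque Aβ38 is undetectable after PFA but visible after Bouin's, although evidence is sparse. Aβ42 stains either way.

Action: Fix opposite hemispheres from the same mice in PFA and Bouin's, whose picric acid is explosive when dry. Davidson's is not established for this line. Embed alike, retrieve with formic acid, double-label and image identically.

Decision: Do not reject the line on PFA sections alone. If Aβ38 consistently appears only after Bouin's, report it as fixative-dependent and use Bouin's for every group.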